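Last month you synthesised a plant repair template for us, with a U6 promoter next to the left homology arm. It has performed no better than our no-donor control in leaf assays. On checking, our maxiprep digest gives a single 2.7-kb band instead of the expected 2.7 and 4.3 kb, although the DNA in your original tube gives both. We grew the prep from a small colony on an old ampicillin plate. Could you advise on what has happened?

Your maxiprep most likely contains vector backbone without the repair template. The 2.7 kb band fits a standard cloning backbone, and the missing 4.3 kb band would be your insert, which explains why the prep behaves like your no-donor control. Since the original tube gives both bands, the problem probably arose during propagation.

The colony may have carried a deleted plasmid, or a stray empty vector, that took over the culture. Ampicillin decays in old plates and is destroyed around resistant colonies, so small colonies are often satellites. A true satellite has no plasmid, though, so weak selection alone would not explain your band. To confirm the loss, run both DNAs uncut and linearised with a single backbone cutter. The original should linearise at 7 kb, while an empty backbone will stay at about 2.7 kb.

Please set the maxiprep aside and transform 1 to 10 ng from the original tube into a strain such as NEB Stable or Stbl3. Use fresh plates with 100 µg/ml carbenicillin and grow at 30°C. Digest minipreps from four to six well-isolated colonies, avoiding satellites, and make a glycerol stock of a correct clone. Scale up from that clone, harvest promptly, and check the final prep by digestion and whole-plasmid sequencing. Recheck any binary vectors or Agrobacterium stocks derived from the old prep too.

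If several fresh clones also lack the insert, send us your order number, gel images and an aliquot from the original tube. We can then check for a mixed population and discuss a replacement in a low-copy backbone.

Your leaf assays have not yet tested the design, so I would repeat them before changing it. If you added U6 to transcribe the donor, a version without the promoter would show whether it helps. Should the two perform alike with Agrobacterium delivery, try U6 outside the right arm, reading back towards the insert, since it can help at one end and do nothing at the other.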